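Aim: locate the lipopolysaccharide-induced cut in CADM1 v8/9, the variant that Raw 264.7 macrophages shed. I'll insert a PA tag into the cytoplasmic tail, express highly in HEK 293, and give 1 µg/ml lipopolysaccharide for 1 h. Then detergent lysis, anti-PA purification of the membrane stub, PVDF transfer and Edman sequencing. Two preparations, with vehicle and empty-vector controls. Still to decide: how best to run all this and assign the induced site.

Edman sequencing reports the free N-terminus of whatever is in the excised band, regardless of what triggered the cut. The first question is therefore what would appear if lipopolysaccharide did nothing.

That is the likely situation here. Ordinary HEK 293 cells lack a functional TLR4/MD-2/CD14 receptor system, and 1 µg/ml will not compensate. They do have ADAM10 and ADAM17, so highly expressed CADM1 can still yield a stub through basal shedding. Both preparations could give a clean, matching sequence, absent from empty-vector cells, with no induced cleavage at all. The vehicle sample would show the same stub in a similar amount.

A species difference in variant selectivity is a smaller concern, since these proteases are well conserved and the stalk is supplied by the construct. The main missing element is the signal. Separately, γ-secretase can consume the stub and produce a shorter tagged fragment with a different N-terminus.

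The best course is to express the construct in Raw 264.7 cells and scale up or, if yield is limiting, use HEK 293 carrying TLR4, MD-2 and CD14. A pilot blot should first show a stub that increases with lipopolysaccharide and is suppressed by BB94. Include DAPT in all arms, lyse cold with metalloprotease inhibitors, and sequence several picomoles alongside the matched vehicle band. Assign the site as the bond preceding the sequence that rises with stimulation. PMA in ordinary HEK 293 offers a practical route to a candidate, but calling that site lipopolysaccharide-induced requires confirmation in macrophages, ideally by fragment analysis and site mutation.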